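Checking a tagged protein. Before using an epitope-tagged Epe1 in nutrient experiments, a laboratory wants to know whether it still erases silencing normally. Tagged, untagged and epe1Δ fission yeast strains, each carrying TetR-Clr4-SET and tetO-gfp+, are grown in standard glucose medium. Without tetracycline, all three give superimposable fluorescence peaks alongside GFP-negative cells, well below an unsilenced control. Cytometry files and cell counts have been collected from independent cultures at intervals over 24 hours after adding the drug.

The important detail is that the three untreated distributions coincide at background. A release experiment requires comparable initial silencing, and these strains show it across the whole population.

That requirement can fail when Epe1 is lowered through nutrient signaling. Limited evidence indicates that git3Δ and low glucose weaken this reporter's silencing before tetracycline. Later off fractions then mix an initial defect with any change in inheritance, and normalization cannot separate them. No such shift is present here, so the ordinary analysis applies.

1. Apply the same scatter and single-cell gates to all samples, acquired with the same instrument settings.
2. Set the off threshold at the 99th percentile of GFP-negative cells and hold it fixed throughout.
3. Record each culture's off fraction before tetracycline and at every later time.
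4. Calculate retention = off fraction at that time / initial off fraction. Because nearly all cells start off, the denominator is stable.
5. Calculate doublings = log2(current cell density / initial cell density), correcting for any dilutions.
6. Plot retention against both hours and doublings, showing the variation among independent cultures. The second plot prevents slow growth from being mistaken for persistence.
7. Compare the tagged strain with both controls. Untagged cells should gain GFP over the 24 hours, whereas epe1Δ cells should remain mostly off.

A tagged strain that follows the untagged curve has normal Epe1 function as judged by this assay. One that retains silencing longer per doubling, approaching epe1Δ, suggests that the tag reduces Epe1 activity or abundance. Either reading can be made directly, without first sorting an off population.

The conclusion applies to the medium tested. When the laboratory moves on to low glucose, it should measure the untreated distributions again under that condition before interpreting any release curves.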